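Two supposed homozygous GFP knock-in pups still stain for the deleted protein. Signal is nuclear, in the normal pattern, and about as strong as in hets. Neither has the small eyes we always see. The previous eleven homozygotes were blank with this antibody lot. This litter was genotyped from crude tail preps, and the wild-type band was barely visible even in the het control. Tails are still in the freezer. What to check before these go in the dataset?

These are most likely hets whose wild-type band dropped out. Normal eyes and het-level staining both fit, and the weak control band shows the PCR could easily have missed that allele.

Purify DNA from the frozen tails and run the wild-type and knock-in reactions separately, alongside known wild-type, het, homozygous and water controls. If you must use crude lysate, dilute it 1:10. Retype the whole litter, since apparent homozygotes may not be the only miscalls.

If a wild-type band appears, reclassify them as hets. If they remain homozygous with strong controls, suspect a sample swap and genotype tissue from the stained blocks. Only if that also comes back homozygous would I look for residual transcript by RT-PCR. Hold both out of the dataset until this is settled.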